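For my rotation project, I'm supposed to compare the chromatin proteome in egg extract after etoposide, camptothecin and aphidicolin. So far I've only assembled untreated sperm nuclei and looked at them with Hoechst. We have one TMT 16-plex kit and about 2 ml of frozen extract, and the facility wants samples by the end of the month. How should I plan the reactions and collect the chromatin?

I'd run vehicle and all three drugs in triplicate, using the remaining four channels for two no-sperm and two geminin controls, which reveal background and replication dependence.

1. Pilot 15 µl reactions with 300 µM etoposide, 50 µM camptothecin and 100 µM aphidicolin, matching DMSO below 1%. Confirm phospho-Chk1 induction and clean chromatin (histones present, tubulin absent) by blot. Etoposide added with sperm can trap topoisomerase II, stunt nuclei and reduce protein loading independently of the checkpoint. This varies between labs, so check nuclear size after addition at 0 and 30 minutes.
2. Pool extract for sixteen 75 µl reactions (1.2 ml), with energy mix, cycloheximide and 4,000 sperm per µl (geminin goes in before sperm). Add drugs or vehicle once nuclei form, at about 30 minutes. Incubate for 60 minutes in total at 23 °C.
3. Dilute tenfold in cold chromatin isolation buffer containing 0.25% Triton, and spin through 30% sucrose at 10,000 g for five minutes.
4. Rinse the interface, wash without detergent and snap-freeze.

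Send the facility a pilot pellet this week to confirm yield before committing the kit.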